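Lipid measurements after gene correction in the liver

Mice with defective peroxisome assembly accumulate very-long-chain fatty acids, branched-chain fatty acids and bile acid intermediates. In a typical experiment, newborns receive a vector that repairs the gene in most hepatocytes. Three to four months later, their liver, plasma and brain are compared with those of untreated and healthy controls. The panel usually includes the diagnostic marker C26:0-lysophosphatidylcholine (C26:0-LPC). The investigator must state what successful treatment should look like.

Predict each measurement from the sources and turnover of its own pool. Expecting uniform recovery fails because lipids that share a fatty acid need not move together.

Above all, expect C26:0-LPC to stay near untreated levels in both liver and plasma, even as total hepatic C26:0 approaches normal. The total assay sums chains after hydrolysis and can conceal an unchanged minor species. Why this species persists is unresolved.

Dietary phytanic and pristanic acids should normalize in liver and plasma, as should C27 bile acid intermediates in liver. Plasma total C26:1 should fall substantially and total C26:0 mildly. Brain very-long-chain fatty acids should not change.

Score efficacy on responsive markers that separate the controls, using (untreated − treated) / (untreated − wild type) with a confidence interval. High C26:0-LPC suggests inadequate correction only when editing, histology, the peroxisomal protein ABCD3 or the responsive lipids are also poor.

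This pattern rests on short follow-up in one mouse model. Test it elsewhere by measuring both pools in the same individuals, and do not assume that it holds in patients.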